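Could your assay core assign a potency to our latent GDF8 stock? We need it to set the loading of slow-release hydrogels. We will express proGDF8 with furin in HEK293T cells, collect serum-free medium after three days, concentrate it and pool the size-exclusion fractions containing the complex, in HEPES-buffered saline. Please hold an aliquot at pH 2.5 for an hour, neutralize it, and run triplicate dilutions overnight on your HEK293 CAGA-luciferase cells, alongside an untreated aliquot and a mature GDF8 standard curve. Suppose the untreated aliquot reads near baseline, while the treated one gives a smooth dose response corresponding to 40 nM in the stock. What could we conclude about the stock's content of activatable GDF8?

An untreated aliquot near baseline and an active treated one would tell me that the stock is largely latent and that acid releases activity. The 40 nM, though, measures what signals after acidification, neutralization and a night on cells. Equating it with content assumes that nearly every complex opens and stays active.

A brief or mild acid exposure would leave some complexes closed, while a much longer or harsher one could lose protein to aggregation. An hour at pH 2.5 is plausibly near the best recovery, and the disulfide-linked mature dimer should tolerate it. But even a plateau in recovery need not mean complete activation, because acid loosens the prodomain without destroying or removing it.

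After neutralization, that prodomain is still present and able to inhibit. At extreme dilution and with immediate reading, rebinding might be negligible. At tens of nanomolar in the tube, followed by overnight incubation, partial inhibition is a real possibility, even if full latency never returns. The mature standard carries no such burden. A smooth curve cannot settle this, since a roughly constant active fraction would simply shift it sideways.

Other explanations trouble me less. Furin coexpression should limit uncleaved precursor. There is one exception, though, because it would push the reading upward. Could acid create a signal from something other than GDF8? The reporter also responds to TGF-beta and activins, and omitting serum does not remove what HEK293T cells secrete over three days. Concentration and size exclusion would carry some host proteins into the pool. Latent TGF-beta is one possibility, and it is potent enough that a trace could matter beside an overexpressed ligand.

Such a contaminant would be silent before acid and dilute smoothly afterward, so neither observation identifies GDF8. With possible errors in both directions, I cannot treat the reading as a minimum. Nor can I work out the size of any background from these facts.

I would conclude only that the stock yields 40 nM equivalents of total acid-induced reporter activity, which may overstate its GDF8. Before setting the loading, I would repeat the titration with and without 100 nM GASP1, which selectively blocks GDF8 and GDF11, convert both to concentrations, and credit only the blocked portion. An identically purified and acid-treated empty-vector preparation would show whether host material accounts for the remainder. I am confident the attribution needs this, even though most of the activity may prove to be GDF8.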